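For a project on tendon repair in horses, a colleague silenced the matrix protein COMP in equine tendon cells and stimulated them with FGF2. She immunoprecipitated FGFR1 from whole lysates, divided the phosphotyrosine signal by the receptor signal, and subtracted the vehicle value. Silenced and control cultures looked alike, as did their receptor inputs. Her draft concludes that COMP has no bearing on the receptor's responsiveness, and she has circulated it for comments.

The data support only unchanged net phosphorylation. Matrix loss can redistribute receptor without changing its total, and added FGF2 acts on the surface pool, so opposing changes in access and activation could cancel. She should rerun the assay with matched, unstimulated dishes labeled with membrane-impermeable biotin. After quenching, lysis and streptavidin capture, FGFR1 divided by a stable surface control gives S. Since totals match, she can divide phospho/total by S within each replicate, both scaled to control cells. The draft should show overall phosphorylation, surface abundance and this per-surface-receptor index together.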